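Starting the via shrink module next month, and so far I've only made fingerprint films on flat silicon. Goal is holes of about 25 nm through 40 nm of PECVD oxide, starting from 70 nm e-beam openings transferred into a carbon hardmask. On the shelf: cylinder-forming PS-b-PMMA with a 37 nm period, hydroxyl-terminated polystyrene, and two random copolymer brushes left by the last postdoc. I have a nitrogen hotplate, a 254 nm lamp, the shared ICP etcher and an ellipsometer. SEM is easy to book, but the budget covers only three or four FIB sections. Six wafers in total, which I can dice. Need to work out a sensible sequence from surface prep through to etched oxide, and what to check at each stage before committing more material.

I'd dice one wafer for polymer trials and one for etch development, reserving four. Your 70 nm openings should suit single cylinders, but expect holes nearer 20 nm before etching. Write 55 to 85 nm arrays on every chip.

First, graft each random brush onto flat oxide at 220 °C for 10 minutes under nitrogen, rinse in toluene and check for roughly 3 to 6 nm by ellipsometry. Add about 35 nm of block copolymer, anneal similarly, and choose the brush giving uniform dots by SEM.

Next, compare brushed and bare templates, spinning 0.5 to 1.5% solutions to fill without overflowing. Keep the hydroxyl polystyrene as a fallback for smaller openings. Expose to 254 nm light, starting around 1 J/cm² and increasing if needed, soak in acetic acid for 10 minutes and rinse in water. Proceed when a few hundred templates show nearly all single, centered holes.

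Holes that look open can hide polystyrene underneath. A styrene-rich brush can make carbon walls prefer polystyrene while the oxide still attracts PMMA. PMMA then coats the floor, and its attached polystyrene forms a plug that can be tens of nanometers thick. Spend one FIB section here to measure any residue.

Measure blanket polystyrene, carbon and oxide etch rates, then try directional oxygen breakthroughs removing 1, 1.5 and 2 times that residue, checking that enough mask survives. Follow with CHF3 with 30% overetch, strip and inspect by SEM.

Spend another section after oxide etching, saving the rest for failures and confirmation. Cut slightly diagonally across dense arrays to catch some hole centers.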